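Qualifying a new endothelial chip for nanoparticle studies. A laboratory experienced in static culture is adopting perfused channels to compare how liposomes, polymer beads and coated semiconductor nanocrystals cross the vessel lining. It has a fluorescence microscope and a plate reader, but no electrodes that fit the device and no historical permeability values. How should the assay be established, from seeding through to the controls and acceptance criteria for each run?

Qualify the chip with fluorescent tracer permeability, which needs no electrodes, before introducing particles. Coat with 50 to 100 µg/mL fibronectin, seed early-passage cells near confluence and allow two to four hours for attachment. Using a bubble trap, ramp to about 5 to 10 dyn/cm² and condition for 48 to 72 hours.

Perfuse 0.1 mg/mL fluorescent 70 kDa dextran at a fixed transmural pressure, then image or sample the receiving compartment for an hour. Permeability is the amount crossing per second divided by area and donor concentration. Establish baselines over three independent runs with at least three channels each of untreated cells, cell-free matrix and a disrupted control, such as 1 U/mL thrombin.

Reasonable provisional criteria are continuous VE-cadherin, no bubbles or bare patches, permeability at least tenfold below cell-free channels, a twofold or greater thrombin response and replicate variation below 25%. Refine these from the pilot, then fix them and repeat the controls every run.

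For each particle, check size in assay medium, label leakage, toxicity and recovery through cell-free chips, aiming for 80 to 120%. Include spectrally distinct dextran to reveal barrier damage, and correct for each particle's cell-free transport so that sticking to the device is not mistaken for exclusion.

Size predicts permeability only among particles sharing a route, so image each against junctions and nuclei. Polymer-coated streptavidin nanocrystals appear to cross through cells and can outpace smaller proteins, though other coatings may differ. High particle flux alone should therefore not fail a run whose dextran values pass.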